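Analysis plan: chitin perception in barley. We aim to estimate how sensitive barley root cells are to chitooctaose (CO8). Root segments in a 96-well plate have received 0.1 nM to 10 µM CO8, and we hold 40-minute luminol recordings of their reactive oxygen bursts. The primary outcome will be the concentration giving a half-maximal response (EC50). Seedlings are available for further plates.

Fitting response against applied dose is the obvious analysis, but root chitinases can destroy CO8 during recording, understating sensitivity. Medicago roots can remove about half within 10 minutes. Barley may differ, so we will follow loss by mass spectrometry.

We will pretreat fresh segments with the chitinase inhibitor acetazolamide, at 1 mM for 30 minutes, and maintain that concentration throughout CO8 exposure. A solvent-matched series will run alongside. After subtracting each series' blank, we will fit separate curves and report both EC50 values, treating the inhibited estimate as apparent because protection is incomplete.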